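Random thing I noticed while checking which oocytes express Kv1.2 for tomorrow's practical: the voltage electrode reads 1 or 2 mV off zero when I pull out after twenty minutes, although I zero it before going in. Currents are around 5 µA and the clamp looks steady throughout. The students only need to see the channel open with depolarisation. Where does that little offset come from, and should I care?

That is ordinary electrode drift, and you needn't care. A millivolt or two after twenty minutes is good going, and many people accept up to about 5 mV for routine oocyte recordings.

Most likely the tip potential has changed because a little cytoplasm or membrane has stuck to the glass. The silver/silver chloride wire and bath reference also drift slowly with temperature, bath level and wear on the coating. The amplifier can't distinguish any of this from membrane potential, so a step to +20 mV might really be +18 or +22 mV. Kv1.2 activates over tens of millivolts, so the students will see the same thing.

For tomorrow, let the electrodes settle in the bath for a minute or two and zero them before each oocyte. Holding at -80 mV and stepping from -60 to +40 mV in 10 mV increments, for about 200 ms each, should show the opening nicely. If the offset starts exceeding 5 mV, change the pipette, and if it still wanders in the bath, rechloride the wire and check the reference. Put today's good expressers in their own dish and you're ready.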